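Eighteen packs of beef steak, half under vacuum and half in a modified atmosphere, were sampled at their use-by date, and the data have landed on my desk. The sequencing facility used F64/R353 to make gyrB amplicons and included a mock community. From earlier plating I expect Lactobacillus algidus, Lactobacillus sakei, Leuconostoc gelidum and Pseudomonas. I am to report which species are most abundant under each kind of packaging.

Keeping only gyrB would feel tidy, but these primers also copy its paralogue parE. I would lose about four-fifths of L. algidus reads and most Leuconostoc reads, against a third for L. sakei and none for Pseudomonas. That could put the wrong species on top.

I will therefore match reads to both genes, add the two counts for each species and divide by the pack's combined total. Halving is unnecessary, because the sum does not tend to exaggerate these species. The shares will still be approximate, so I will check the mock and confirm close rankings by qPCR.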